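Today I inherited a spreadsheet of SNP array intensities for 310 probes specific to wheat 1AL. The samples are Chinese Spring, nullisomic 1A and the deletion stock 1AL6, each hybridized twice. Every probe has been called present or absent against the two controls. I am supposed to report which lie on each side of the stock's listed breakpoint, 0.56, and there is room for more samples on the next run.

An array signal shows that a sequence exists somewhere in the genome, while a cytological breakpoint describes only the shortened chromosome. Since 1AL6 retains some sequences from beyond 0.61, I cannot call its positive probes proximal. They stay unresolved until I run 1AL1 (0.17) and 1AL3 (0.61). Signal in both will mean centromere–0.17, in 1AL3 alone 0.17–0.61, and in neither 0.61–1.00. Evidence about 1AL6 is thin, so I will check whether losses nest across all three lines. Several probes repeatedly absent from 1AL3 but present in 1AL6 would confirm the problem in our seed.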